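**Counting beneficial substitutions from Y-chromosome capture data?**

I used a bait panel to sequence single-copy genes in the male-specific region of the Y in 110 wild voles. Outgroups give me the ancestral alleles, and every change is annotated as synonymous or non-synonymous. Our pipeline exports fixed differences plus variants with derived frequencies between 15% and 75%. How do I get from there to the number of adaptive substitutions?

**Best answer:** Y variation arises on haplotypes that spread intact, so sweeps also fix slightly damaging mutations. Your export discards the high-frequency variants that expose this, making passengers look adaptive.

Export everything, then compute R = non-synonymous/(synonymous + 1) by frequency class. Given sweeps, a clear drop in R from rare to intermediate variants suggests hitchhiking, so recalculate R using every unfixed variant at 15% or above. Subtract R times synonymous substitutions from non-synonymous substitutions. Your original window suits clonal interference, where beneficial variants linger at high frequency. Under dominant background selection, both can fall short.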